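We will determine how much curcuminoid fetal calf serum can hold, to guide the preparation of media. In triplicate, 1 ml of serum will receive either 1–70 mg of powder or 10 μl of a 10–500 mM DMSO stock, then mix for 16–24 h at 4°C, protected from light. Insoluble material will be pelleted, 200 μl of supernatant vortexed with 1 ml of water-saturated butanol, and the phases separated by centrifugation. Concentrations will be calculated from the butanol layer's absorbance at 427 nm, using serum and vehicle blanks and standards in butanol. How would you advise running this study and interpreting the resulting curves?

Each curve should rise with added curcuminoid and level off as the serum fills, with the plateau giving its capacity for that method of addition. The DMSO series may reach higher values, because predissolved material need not escape a crystal lattice. If it is still rising at the top dose, nominally about 5 mM, you have only a lower bound.

These values would be underestimates if much of the curcuminoid stayed with serum proteins during the single extraction. That would require binding to survive the solvent, or partitioning to favour water. Here, five volumes of butanol disrupt the proteins and lipoproteins that carry it, and curcuminoids strongly prefer butanol. Even a conservative, rough partition coefficient of 20 would leave only about 1% in the aqueous phase.

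One extraction is therefore adequate. Dilute extracts into the standards' linear range, subtract the blanks, and correct for that dilution and the roughly fivefold extraction dilution. The plateaus can then be read as what serum holds after overnight mixing at 4°C, and used to plan your media.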